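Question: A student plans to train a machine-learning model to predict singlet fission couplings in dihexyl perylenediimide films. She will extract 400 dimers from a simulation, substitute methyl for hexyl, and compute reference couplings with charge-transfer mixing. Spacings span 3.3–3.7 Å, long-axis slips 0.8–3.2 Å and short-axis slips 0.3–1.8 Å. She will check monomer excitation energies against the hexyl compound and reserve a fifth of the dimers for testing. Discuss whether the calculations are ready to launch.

Model answer: The simplification is checked on an isolated molecule, whereas the target belongs to two molecules in contact. Such a check cannot detect anything the discarded atoms do to a partner. Moreover, if those atoms reach the partner only in certain arrangements, the error will be concentrated in those arrangements.

Here the vulnerable dimers have long-axis slips of about 2.7–3.2 Å and short-axis slips around 0.4 Å, where hexyl hydrogens can lie over the opposite core. Their reference couplings may be too high or too low, and the trained model could then identify the wrong sites as the most strongly coupled in the film. The reserved dimers would give no warning, because they have been trimmed in the same way.

The set is therefore not ready. Side chains that move excitation energies by no more than about 0.05 eV can alter fission couplings up to about twofold, probably through these close contacts. Neither methyl nor hydrogen reproduces them, and no single scale factor repairs errors of both signs.

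She should screen the intact dimers for chain atoms near the partner's core, treating the slip ranges only as a guide. Where contacts occur, she should retain the chain through those atoms, and never less than ethyl, in its simulated conformation. For each kind of contact geometry, she should compare the coupling against full hexyl at an inexpensive level, and extend the cap until they agree before generating the training set.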